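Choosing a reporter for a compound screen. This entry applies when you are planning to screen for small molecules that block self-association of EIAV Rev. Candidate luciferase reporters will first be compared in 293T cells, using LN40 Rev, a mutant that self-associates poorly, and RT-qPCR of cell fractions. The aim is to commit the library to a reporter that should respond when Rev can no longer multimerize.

1. Qualify reporters with E109K (LN40 numbering), which localizes normally. Avoid plain L95D (Wyoming numbering), which loses nuclear localization in human lines and fails even on transcripts that tolerate poor multimerization. It could lead you to a reporter that misses the compounds you want.

2. Verify that the substitution is lysine. Arginine has only a moderate effect, while alanine, aspartate and histidine have none.

3. Run every candidate beside the short mat transcript, with wild-type and no-Rev wells. Longer RNAs suffer more, but length alone cannot rank them, since equally long ones can differ.

4. Quantify nuclear, cytoplasmic and total RNA, because normal luciferase output can conceal an export defect.

5. Retest unaffected candidates with L95D carrying a C-terminal SV40 nuclear localization signal, against equally tagged wild type. E109K retains some self-association, whereas this fusion partly regains localization without regaining self-association. Expect it to fall somewhat short even on mat.

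6. Take forward a reporter whose export deficit clearly exceeds that of mat with the same mutant.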